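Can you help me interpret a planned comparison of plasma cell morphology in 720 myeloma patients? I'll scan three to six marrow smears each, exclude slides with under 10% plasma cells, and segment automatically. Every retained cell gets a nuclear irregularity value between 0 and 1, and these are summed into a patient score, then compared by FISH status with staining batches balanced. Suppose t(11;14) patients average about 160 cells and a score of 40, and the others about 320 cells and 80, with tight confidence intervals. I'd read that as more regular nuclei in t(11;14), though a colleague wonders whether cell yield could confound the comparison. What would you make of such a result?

The step I'd look at first is the summing. Additive morphology scores suit material in which a fixed number of cells is assessed, such as a 100-cell count, because the total then tracks the average cell. Your smears lack that property, since yield varies with slide number, infiltration, haemodilution and segmentation success.

For yield to explain a twofold score difference, it would need to differ twofold, and it does. Dividing gives 40/160 = 0.25 for t(11;14) and 80/320 = 0.25 for the others. Balanced staining cannot correct this, and tight intervals only show that the totals are precisely estimated.

Segmentation could also selectively miss irregular cells in one subtype, shifting the per-cell average. Nothing here demonstrates that, and it isn't needed to explain your scores, although checking missed cells on some slides would help establish why yields differ.

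Your colleague is right: this result would show half as many retained cells in t(11;14), with essentially the same average irregularity, and would not support more regular nuclei. Calculate each patient's mean or median irregularity, compare those with patients as the unit, and report cell counts separately. On these figures, I'd expect means near 0.25 in both groups.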